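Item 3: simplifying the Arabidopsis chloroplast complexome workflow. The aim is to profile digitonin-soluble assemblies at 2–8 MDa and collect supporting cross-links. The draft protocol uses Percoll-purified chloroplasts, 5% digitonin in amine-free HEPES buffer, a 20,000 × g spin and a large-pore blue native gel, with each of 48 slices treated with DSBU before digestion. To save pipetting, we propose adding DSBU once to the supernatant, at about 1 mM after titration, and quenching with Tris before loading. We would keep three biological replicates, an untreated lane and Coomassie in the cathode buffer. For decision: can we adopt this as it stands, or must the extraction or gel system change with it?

Moving DSBU ahead of the gel means that it meets the whole extract, where previously it met complexes already separated by size. The most plausible route to a convincing but wrong profile is that separate particles become joined and appear as assemblies at 2–8 MDa. Abundant Rubisco and photosynthetic complexes would be the obvious contributors.

However, DSBU is short and strongly favours residues already held close together over those meeting by chance. Its dose is being titrated, and the untreated lane will show whether treatment creates bands, smears existing ones or traps material in the well. Complexes sharing a digitonin-resistant membrane patch could be linked without any shift, but they would also migrate together and be linked in a gel slice. That limit belongs to both protocols and is consistent with an aim defined as digitonin-soluble assemblies.

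The extraction presents no chemical conflict. HEPES and digitonin lack primary amines to compete for the reagent, and Percoll purification removes much extraneous material. Stromal proteins and residual metabolites will consume some DSBU, but titration in the extract accommodates that demand. Since cross-linking follows solubilisation and the spin, it cannot fix intact thylakoids into a network that resists the detergent. Tris then stops the reaction before proteins become concentrated during entry into the gel.

Electrophoresis should also tolerate the change. Modifying lysines removes positive charge and adds little mass relative to these assemblies, while Coomassie still supplies the negative charge that drives migration. The large-pore gel already suits the size range, and internal cross-links do not appreciably enlarge a particle. Blocked lysines will cause some missed tryptic cleavages, and linked peptides will be scarce, but both were true of treating slices. The links serve as supporting evidence, with three biological replicates establishing reproducibility of the profiles.

The one substantial new risk is therefore covered by the titration and untreated lane already planned. Adopt the single DSBU addition as proposed, keeping the extraction and gel system unchanged.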